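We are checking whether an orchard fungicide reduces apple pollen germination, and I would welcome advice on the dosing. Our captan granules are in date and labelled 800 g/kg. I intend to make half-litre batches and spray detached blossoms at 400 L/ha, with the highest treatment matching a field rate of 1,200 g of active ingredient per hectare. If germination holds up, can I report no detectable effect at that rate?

The dose on a blossom comes from the granules' real content, their dilution and the volume that lands. Your balance and sprayer control the last two, while the first is taken on trust. Commercial products can fall short by around a quarter or run over by a third or more. That range is thinly documented and cannot supply a correction for your bag. With weak granules, you could clear a field rate you never applied.

Send three representative portions for validated chromatography against a certified standard, and ask for recovery and replicate agreement. Then weigh, in grams, 1000 × target rate × batch volume ÷ (deposit × measured content). Should the bag contain 640 g/kg, your top batch needs 1000 × 1,200 × 0.5 ÷ (400 × 640) = 2.34 g, where the label suggests 1.88 g.

Sample every stirred suspension while filling the sprayer and have it analysed promptly. Weigh freshly sprayed discs at the start, middle and end, taking 1 µL/cm² as 100 L/ha. Make your claim only if measured g/L multiplied by measured L/ha reaches 1,200 g/ha.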